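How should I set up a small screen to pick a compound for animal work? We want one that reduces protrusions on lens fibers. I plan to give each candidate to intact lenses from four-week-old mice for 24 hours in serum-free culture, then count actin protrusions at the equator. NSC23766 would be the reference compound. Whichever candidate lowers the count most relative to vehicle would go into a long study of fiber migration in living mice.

As planned, your winner might only be suppressing a culture artifact. A day without serum makes equatorial fibers lose their hexagonal bases and grow extra, Rac-dependent protrusions. Adding 1 ng/mL FGF2 keeps the youngest fibers near normal, but it suppresses normal protrusions as well and can mask a drug's effect. You therefore need the screen both with and without it.

1. Prepare M199 with 0.1% BSA in two versions, one with 1 ng/mL FGF2 and one with none. Don't use the roughly 100 ng/mL in explant recipes. Even 5–25 ng/mL suppresses protrusions further and packs the tips more tightly.

2. Run every compound and its matched vehicle in both media for 24 hours, keeping candidates below their toxic concentrations. Use NSC23766 at 100 µM against a water control. With FGF2 present, fibers may look abnormal at around 200 µM, though that limit is loose.

3. Fix additional lenses at dissection and stain them with phalloidin alongside the cultured ones.

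4. Compare controls with fresh lenses by zone. Fibers anchored at the fulcrum should be smooth and hexagonal at the base, and posterior lamellipodia should begin in those just detached.

5. If the FGF2 controls still have spikes among the hexagons, first try new stock or a higher dose. Your migration question needs the normal lamellipodia, so if those are missing, try a lower dose.

6. Count blind, keep the zones separate, and compare each compound with its vehicle in the same medium.

Don't reject a compound for doing nothing in FGF2 when the controls have little left to suppress. If it only clears spikes from the anchored zone, conclude that it acts on culture-induced protrusions. Give priority for the animal study to a compound that, at a nontoxic dose, also reduces lamellipodia in the detached zone where fresh lenses have them.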